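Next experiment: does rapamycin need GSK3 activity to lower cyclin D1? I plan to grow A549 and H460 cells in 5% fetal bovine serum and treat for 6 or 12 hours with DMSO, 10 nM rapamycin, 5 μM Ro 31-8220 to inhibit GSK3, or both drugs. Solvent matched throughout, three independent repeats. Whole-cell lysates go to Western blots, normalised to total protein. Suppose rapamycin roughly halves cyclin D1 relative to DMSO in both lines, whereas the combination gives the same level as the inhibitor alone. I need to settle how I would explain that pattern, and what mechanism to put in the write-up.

I can write that rapamycin lowers cyclin D1 and has no further effect in the presence of Ro 31-8220, but I cannot assign this to GSK3.

GSK3 does phosphorylate cyclin D1 at Thr286 to promote its degradation, so the mechanism is plausible. Is the inhibitor selective enough to establish it? No: Ro 31-8220 is a potent PKC inhibitor that also inhibits RSK, MSK1 and S6K, and 5 μM is ample to affect these. S6K lies downstream of mTORC1, so the drug could mask rapamycin's effect independently of GSK3.

Repeat with CHIR99021 and with GSK3α/β knockdown, confirming inhibition by reduced glycogen synthase phosphorylation. If both prevent the fall, I can claim GSK3 dependence.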